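When you compare hypotonic lysis between *Lactococcus lactis* strains, the growth medium affects the result even after the cells are washed. Cefuroxime-sensitive, partially defective cdaA mutants, which have low c-di-AMP, lyse more in water than the wild type after growth in unsalted glucose-yeast extract (GY) broth. Growing them with 0.05-0.2 M NaCl reduces that lysis. Protecting a fragile mutant with salt until harvest therefore understates its defect, and you could miss it. Glucose-M17 (GM17) and heart infusion may also mask the defect, though the evidence there is thin.

Feeding a fragile cdaA mutant glutamine, which it converts to the osmolyte glutamate, increases its lysis in water. Salted growth may therefore protect by lowering turgor, although a change in the cell wall could also explain it.

Rich media remain right for other purposes. GM17 serves for routine culture at 30°C without shaking, cefuroxime sensitivity shows plainly on GM17 agar, and cefuroxime-induced lysis shows in heart infusion broth.

For the water assay, prepare GY with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. One workable procedure follows.

1. Grow each strain to an OD600 of about 0.5 and pellet 1.5 mL.
2. Wash with buffer (0.1 M K2HPO4, pH 6.5, with 10 mM MgSO4), then with tenfold-diluted buffer. Save the washes.
3. Resuspend in 100 µL of pure water and centrifuge within 1 minute.
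4. Run 20 µL of supernatant on an agarose gel.

Expect visibly stronger DNA and RNA bands from the mutant. If neither strain gives bands, check the washes for early lysis and confirm detection with deliberately lysed cells.

The medium effect is not established for other cdaA mutants, including complete knockouts, or for other species. For those, first grow mutant and wild type in both your usual medium and unsalted GY, and compare the water supernatants on one gel. Keep your usual medium if it separates the strains, and switch if only GY does.

For cefuroxime-sensitive, partially defective *L. lactis* cdaA mutants, use salted GY only as a rescue control, and grow both mutant and wild type in unsalted GY before the water shock.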